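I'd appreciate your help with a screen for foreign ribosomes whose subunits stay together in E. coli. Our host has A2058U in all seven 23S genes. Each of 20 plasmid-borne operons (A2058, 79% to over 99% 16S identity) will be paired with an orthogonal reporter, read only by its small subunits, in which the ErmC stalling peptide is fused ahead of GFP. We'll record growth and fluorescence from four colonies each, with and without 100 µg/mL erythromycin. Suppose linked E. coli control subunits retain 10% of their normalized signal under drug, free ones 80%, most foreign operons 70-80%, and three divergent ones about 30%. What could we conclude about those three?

The obvious reading is that the small subunits of those three translate mostly with their own large subunits. Host 50S subunits carry A2058U and read through ErmC under erythromycin, whereas plasmid-derived A2058 subunits bind the drug and stall. Low retained fluorescence therefore reports pairing with the plasmid's 50S. Taking the linked control's 10% as complete pairing and 100% as none, 30% corresponds to roughly three quarters or more of reporter output coming from matched subunits, against roughly a fifth for free E. coli subunits.

What could undo this is a species difference in erythromycin sensitivity. Might those three mix freely and simply be easier to inhibit? The controls leave very little room for that. The linked ribosome is already 90% inhibited at this dose, so making the sensitive subunits in a freely mixing pool stall perfectly would only move retention from 80% to about 78%. However susceptible a foreign 50S is, reporter translation by resistant host 50S continues, and losing 70% of the signal requires about 70% or more of it to depend on the foreign one. Lower sensitivity would push the other way, raising retention. That could hide a well-paired operon among the 70-80% group, but it could not create your three hits.

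Provided the four colonies agree, the straightforward reading holds. Those three ribosomes preferentially pair with their own subunits in E. coli, probably with some remaining exchange, and they are the ones to take forward.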